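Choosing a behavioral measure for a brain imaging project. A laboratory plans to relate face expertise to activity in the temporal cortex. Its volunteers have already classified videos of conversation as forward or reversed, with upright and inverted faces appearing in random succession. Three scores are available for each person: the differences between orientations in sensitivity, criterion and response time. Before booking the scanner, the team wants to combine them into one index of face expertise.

The index is only interpretable if its ingredients reflect face processing, and two of these may not. When orientation varies unpredictably, viewers may treat an upright face as evidence for "forward", shifting their criterion. Switching may also delay inverted responses disproportionately. A brain region correlated with the composite could therefore be tracking response association or switching costs.

Use the sensitivity difference provisionally, since the upright advantage is expected under either schedule. For each orientation, d′ = z(H) − z(F), where H and F are the proportions of forward and reversed videos called forward, and z is the inverse cumulative normal.

Before admitting the other scores, run a blocked control. Present each orientation separately with a break between, give half the volunteers each order, and randomize equally frequent playback directions within blocks. Recalculate the criterion, c = −[z(H) + z(F)]/2, and log response times.

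Evidence for these mechanisms is indirect, and small differences may remain. The strongest check assigns volunteers randomly to mixed or blocked designs with equal trial counts and tests the design-by-orientation interaction. Exclude from the index any effect that depends on mixing.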